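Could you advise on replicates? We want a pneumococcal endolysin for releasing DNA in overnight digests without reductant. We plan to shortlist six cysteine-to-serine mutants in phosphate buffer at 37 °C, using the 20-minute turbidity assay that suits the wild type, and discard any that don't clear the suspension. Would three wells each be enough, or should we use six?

Before counting wells, notice that altered enzymes are being judged on the unaltered one's timetable. Until enough time passes, anything slow looks just like something broken. Molecules that redirect RNA splicing can seem useless in lab-grown retina when measured after two days, as in flat cultures, although their effect builds for weeks.

Your mutants risk the same verdict. Six wells could agree perfectly on a flat line, and you would discard an enzyme quite adequate for an overnight digest.

Endolysin curves can be sigmoidal, and without reductant such mutants can idle for an hour or more, then lyse rapidly and kill about as well as wild type. Start with three wells each, at equal enzyme concentrations and an optical density near 0.6, alongside enzyme-free cells. Record for at least three hours, or longer if curves haven't levelled off. Report lag and maximal rate separately, and let their scatter decide whether you need more wells.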